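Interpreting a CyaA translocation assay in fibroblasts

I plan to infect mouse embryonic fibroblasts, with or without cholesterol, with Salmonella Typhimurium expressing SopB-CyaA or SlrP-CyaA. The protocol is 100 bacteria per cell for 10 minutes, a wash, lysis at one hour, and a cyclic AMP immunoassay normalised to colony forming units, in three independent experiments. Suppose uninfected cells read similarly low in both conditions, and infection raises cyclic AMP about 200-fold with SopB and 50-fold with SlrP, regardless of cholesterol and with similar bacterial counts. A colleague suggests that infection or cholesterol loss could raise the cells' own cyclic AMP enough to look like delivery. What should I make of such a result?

CyaA needs calmodulin for substantial activity, and bacteria lack it, so the fusion makes large amounts of cyclic AMP only after reaching the host cytosol. The question is whether the fibroblasts' own cyclases could produce a comparable signal.

Cholesterol loss can alter membrane signalling, but the similarly low uninfected readings show that it has not appreciably shifted the baseline. Infection could raise cyclic AMP through prostaglandins or other host responses, which uninfected controls do not test. However, that response would have to reach 50- to 200-fold within an hour. Salmonella Typhimurium is not expected to stimulate host cyclase on anything like that scale, and a rough expectation is a fewfold at most. Moreover, similar numbers of bacteria give a fourfold difference depending on the fusion carried, which fits effector-specific delivery much better than a general infection response. Infection with bacteria lacking the reporter would measure this background directly, but is unlikely to change the reading.

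Normalisation could conceal a difference if one condition yielded far fewer bacteria, but the counts are similar, so it has not manufactured the agreement.

The result should be read as translocation of both SopB and SlrP, with no detectable requirement for host cholesterol under these conditions. The colleague's mechanism is possible in principle but very unlikely to be large enough to explain these signals.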